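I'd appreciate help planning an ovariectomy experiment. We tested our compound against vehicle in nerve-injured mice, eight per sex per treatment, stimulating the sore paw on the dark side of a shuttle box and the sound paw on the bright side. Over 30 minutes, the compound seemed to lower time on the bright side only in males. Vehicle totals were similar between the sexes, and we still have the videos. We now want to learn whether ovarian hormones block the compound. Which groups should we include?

Calling this compound male-specific could send you after a hormonal explanation for a test that never worked in your females. Similar vehicle totals can hide males moving toward the light while females stay put, leaving no female avoidance to relieve. Evidence on how often this happens is sparse, but your videos can show whether it happened here.

Before booking surgery, rescore them in five-minute bins and subtract each mouse's first percentage in light from its last. For vehicle animals of each sex, look for an overall dark preference with a rising trajectory, and examine the mean shift, its confidence interval and how many mice rise.

If females fail, report their drug response as inconclusive and check withdrawal thresholds for sensory relief. Your next experiment should then pilot stronger or more frequent stimulation, or prior training confined to each chamber, with sham and unstimulated controls. Those changes still need validating after nerve injury.

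If both sexes pass, test directly whether the drug-minus-vehicle difference in shift depends on sex. Design the ovariectomy groups once that difference is supported.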